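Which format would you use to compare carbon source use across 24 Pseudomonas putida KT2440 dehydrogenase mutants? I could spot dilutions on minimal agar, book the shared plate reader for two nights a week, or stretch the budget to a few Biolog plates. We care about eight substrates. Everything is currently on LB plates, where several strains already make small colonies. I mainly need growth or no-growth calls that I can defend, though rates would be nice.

I'd use spot dilutions on minimal agar. You can follow them for days, so slow mutants aren't mistaken for negatives, as they could be in an overnight reader run.

Use M9 with trace elements and purified agar, with substrates at about 10 to 20 mM, or 5 mM for potentially toxic aromatics. Include a no-carbon plate and a permissive control, such as succinate or glucose, whichever bypasses your mutations.

Preculture on that permissive substrate, starting the slow strains early. Wash twice, adjust to OD600 0.1, and spot 3 to 5 µL of five tenfold dilutions, with wild type on every plate. At twelve mutants per square plate, that's twenty plates per replicate. Incubate at 30°C, photograph daily for five days, and run three independent replicates.

Define growth beforehand as single colonies at high dilution, scored against the same strain on the permissive plate, which accounts for your small-colony strains. Haze in the densest spot is usually carryover, and scattered large colonies suggest suppressors. Freeze stocks now, before those accumulate on LB, and complement the key negatives. If a mutant won't start in the liquid preculture, the jump from LB may be the obstacle, so try one passage on permissive M9 agar, with wild type treated alike, before calling it a defect.

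Then use the reader for rates on the interesting combinations. Biolog is better for surveying many substrates in a few strains, and its dye reports respiration, which needn't mean growth.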